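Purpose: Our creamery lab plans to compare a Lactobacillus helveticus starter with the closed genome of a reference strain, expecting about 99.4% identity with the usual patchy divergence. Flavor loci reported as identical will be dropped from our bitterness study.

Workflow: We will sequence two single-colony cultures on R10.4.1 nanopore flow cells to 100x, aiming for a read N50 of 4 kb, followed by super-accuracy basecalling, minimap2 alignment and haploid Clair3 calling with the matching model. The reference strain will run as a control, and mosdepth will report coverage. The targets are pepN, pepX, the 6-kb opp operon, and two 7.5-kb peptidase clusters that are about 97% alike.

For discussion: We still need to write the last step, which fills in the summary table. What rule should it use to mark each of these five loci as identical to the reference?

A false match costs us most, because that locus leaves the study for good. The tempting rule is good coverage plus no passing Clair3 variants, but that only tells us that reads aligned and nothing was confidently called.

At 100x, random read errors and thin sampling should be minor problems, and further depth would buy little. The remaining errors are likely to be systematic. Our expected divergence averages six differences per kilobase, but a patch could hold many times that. In unique sequence, long reads should still reach the right place and reveal those differences. But what if the patch falls in one of the two peptidase clusters? Local divergence could then rival the 3% separating the copies, and many of our reads will be too short to reach a unique flank. Some could land on the wrong copy, mixing reference bases with a real variant until haploid Clair3 no longer calls it. Swapped reads can leave depth unchanged, and neither a second colony nor the reference control would expose the problem.

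The last step should therefore read base counts as well as calls. For all five loci, identical requires unbroken alignments at good depth, no variants and no second allele above the noise in single-copy regions, in both cultures. For each cluster, it additionally requires an exact match along the whole copy using only reads that extend well into its unique flanks. Reproducible differences are marked different. A cluster with too few anchored reads or unexplained mixtures is marked unresolved and remains in the study.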